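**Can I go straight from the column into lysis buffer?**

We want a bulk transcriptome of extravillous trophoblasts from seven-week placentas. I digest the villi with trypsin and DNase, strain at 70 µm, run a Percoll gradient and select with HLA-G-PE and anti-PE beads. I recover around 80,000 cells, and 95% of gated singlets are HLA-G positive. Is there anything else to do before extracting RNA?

**Accepted answer**

Yes, put the eluate under a microscope. This selection also recovers pieces of syncytiotrophoblast, which are dimly HLA-G positive. Your flow result cannot exclude them, because they may fall outside the singlet gate or score as positive. Since each piece contains many nuclei and much cytoplasm, a small number can noticeably inflate hormone transcripts.

Add Hoechst to a drop and score a few hundred objects as either small mononucleated cells or large multinucleated bodies, measuring both. For a low-input library, spread the rest in a dish and collect only the small cells by micropipette. Put some large bodies in a separate tube for comparison.

If you need most of your yield, test a strainer of about 20 µm, guided by your measurements. A 40 µm mesh lets the smaller pieces through. Filtering is not established for this purpose and may cost you large EVTs, so inspect what passes and what stays behind.

Wash and lyse once a fresh count of 600 objects shows no fragments. CGB expression should then be much lower than in your comparison tube.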